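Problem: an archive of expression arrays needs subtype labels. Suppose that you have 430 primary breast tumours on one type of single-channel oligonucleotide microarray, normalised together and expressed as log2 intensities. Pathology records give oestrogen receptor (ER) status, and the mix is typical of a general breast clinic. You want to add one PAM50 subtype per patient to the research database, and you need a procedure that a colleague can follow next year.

The usual approach is to subtract gene medians taken from a random, ER-matched subset and classify once. Its flaw is that the labels depend on which tumours are drawn, even when the subset is large. Some tumours correlate almost equally with two subtype centroids, and a different draw moves the medians enough to change the winner. Your colleague would get different labels from the same arrays. Fixing the random seed only preserves one arbitrary draw.

The fix is a second round of centring, on the average of within-class averages (AWCA). It reduces disagreement between runs on Affymetrix microarrays as well as in RNA-seq.

1. Keep an uncentred copy of the log2 values for the PAM50 genes.
2. Draw 60 ER-positive and 40 ER-negative tumours. Take each gene's median in that subset and subtract it from all 430 tumours.
3. Give each tumour the subtype whose centroid has the highest Spearman correlation with it. These labels are provisional.
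4. Return to the uncentred values. Using the whole cohort, calculate each gene's mean within each provisional subtype.
5. Average those subtype means, giving each the same weight however many tumours it contains. Leave out Normal-like if it is scarce. The result is your new reference.
6. Subtract this reference from the original log2 values, and assign subtypes again by highest Spearman correlation.
7. Record the gap between each tumour's two best correlations, and flag those that are nearly tied.

Steps 4 to 6 provide the gain, so do not replace them with a bigger initial draw. What improves is repeatability, which does not establish that a label is biologically correct.

Enter the labels from step 6 in the database with their flags, and store the reference beside them for your colleague to use on arrays of the same type, normalised in the same way.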